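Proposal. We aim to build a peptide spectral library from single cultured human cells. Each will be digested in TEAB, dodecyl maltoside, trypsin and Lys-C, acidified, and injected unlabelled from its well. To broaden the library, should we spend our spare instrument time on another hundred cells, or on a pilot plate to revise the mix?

Review. Every cell would pass through the same minimal chemistry, with nothing to protect reactive groups. Repetition finds molecules missed by chance, but does little for those consistently left in an unrecognisable form. Here those are cysteine peptides, probably disulfide-linked or oxidised, and your library could lack them however many cells you add.

Choose the pilot, and try dithiothreitol (DTT) in the master mix without alkylation. It should keep cysteines reduced until the acid takes over. Precursors can rise by roughly a fifth, but not every laboratory benefits, so check before committing.

Compare 0, 0.5, 1 and 2 mM fresh DTT on size-matched cells. Acidify promptly to about pH 2, keep cold, and inject in random order. Disable fixed carbamidomethylation and match-between-runs. Build the library at the lowest concentration where cysteine precursors plateau without harming total identifications or cleavage.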